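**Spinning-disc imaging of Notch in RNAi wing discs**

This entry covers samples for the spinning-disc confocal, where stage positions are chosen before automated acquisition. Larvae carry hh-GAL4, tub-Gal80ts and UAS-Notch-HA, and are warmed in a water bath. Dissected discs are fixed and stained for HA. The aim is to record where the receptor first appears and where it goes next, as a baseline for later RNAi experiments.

Start acquisition with discs warmed for only two hours at 29 °C.

1. Choose posterior positions at high magnification. Seemingly blank discs can already contain isolated labelled cells.
2. Set stacks to span the epithelium and include Calnexin. New Notch occupies perinuclear ER puncta, which apical planes could miss.
3. Return siblings to 18 °C and fix after one, two and four hours. This follows young protein in separate cells, whereas overnight warming mixes all ages.
4. Pilot the duration, because supporting evidence is limited. Extend it if nothing appears, and reduce it if cells merge.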